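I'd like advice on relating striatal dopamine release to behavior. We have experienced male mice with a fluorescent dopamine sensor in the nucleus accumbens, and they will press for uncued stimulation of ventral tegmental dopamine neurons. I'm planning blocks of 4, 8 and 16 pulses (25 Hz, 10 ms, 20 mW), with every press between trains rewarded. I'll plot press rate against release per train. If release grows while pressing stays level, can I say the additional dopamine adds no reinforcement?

No, because level pressing is expected for these trains when the lever re-arms immediately. Impose a 1 s lockout from the end of each train and pressing becomes graded, from floor at 4 pulses to high at 16.

You may wonder why. Most likely the mice are already near their top speed, and only stronger trains carry them through a wait. Longer trains might also evoke presses directly, so some of the spread could be activation. You needn't resolve that to choose the schedule, provided you describe your outcome as pressing sustained.

After responding steadies, record each mouse with 4 and 16 pulses at both 0 and 1 s, balancing the order. This check matters because labs don't all get the same results. Use press rates outside stimulation, and look for a gap that opens or enlarges with the wait. Try random ratios averaging 5–10 as well, bearing in mind that their support comes from frequency comparisons in rats.

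Then build your plot from release and pressing recorded together, at a lockout near 1 s adjusted from those sessions.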